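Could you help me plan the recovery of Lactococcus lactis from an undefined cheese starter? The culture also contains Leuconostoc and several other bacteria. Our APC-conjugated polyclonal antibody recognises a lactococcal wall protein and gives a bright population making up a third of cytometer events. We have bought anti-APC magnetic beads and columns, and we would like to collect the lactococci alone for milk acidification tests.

Your lactococci have grown in close contact with other species, which may be stuck to them. Those neighbours would survive column washing and grow in your milk, however selective the antibody.

Try releasing them with trypsin once the beads are bound. Stain for 15 minutes at room temperature, wash, and bind the beads for 15 minutes at 4 °C. Wash in separation buffer and drain the pellet well, since any serum inhibits the enzyme. Incubate in 500 µL of 0.25% trypsin-EDTA at 37 °C for 15 minutes. Then load a conditioned column in the magnet, rinse three times and elute off the magnet.

Fluorescence and capture can withstand this, but the evidence covers one Lactobacillus strain and one antibody. Your wall protein may be more fragile, so first digest only half of a labelled sample. Compare both eluates and flow-throughs by cytometry, gating with pure cultures. You want fewer unstained events in the eluate with no loss of lactococci. Digest for less time if recovery suffers. Before inoculating milk, confirm growth and purity by plating and sequencing.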